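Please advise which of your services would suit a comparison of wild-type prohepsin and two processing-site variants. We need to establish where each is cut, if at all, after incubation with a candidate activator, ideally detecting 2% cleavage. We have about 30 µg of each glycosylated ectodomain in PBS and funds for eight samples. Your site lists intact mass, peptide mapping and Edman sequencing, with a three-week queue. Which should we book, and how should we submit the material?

Book peptide mapping, requesting N-terminal labelling before digestion and a semi-specific search. It offers the best chance of locating 2% cleavage, although that limit depends on the peptide and needs confirming. Glycan heterogeneity hampers intact mass, and Edman is better for confirming an abundant fragment.

1. Use six samples for the three proteins with and without activator, incubated identically because prohepsin can autoactivate. Use the seventh for fully cleaved wild type and the eighth for untreated wild type spiked with 2% of that material.

2. Allow about 10 µg per reaction and check 1 to 2 µg on a reducing gel or blot. Keep the remainder for repeats.

3. Stop reactions with a suitable irreversible inhibitor and denature promptly, so cleavage cannot continue during the three-week wait. PBS is fine, but avoid Tris and other amines before labelling.

4. Freeze in low-binding tubes without carrier protein and send on dry ice. Include all construct sequences, the activator's identity and amount, and every additive.

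5. Request dimethyl labelling, PNGase F treatment and digestion with Glu-C or another protease suited to your sequences. Hepsin's normal activation follows an arginine, so trypsin without prior labelling would create the very terminus you're seeking.

Confirm labelling availability and cost when booking. If it isn't available, use a non-tryptic digest and compare each treated sample with its control.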